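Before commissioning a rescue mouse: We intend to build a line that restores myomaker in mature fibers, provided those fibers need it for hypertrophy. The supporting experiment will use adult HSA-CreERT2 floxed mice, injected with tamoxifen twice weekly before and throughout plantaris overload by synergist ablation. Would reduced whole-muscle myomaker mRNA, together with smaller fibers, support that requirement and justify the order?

This plan could credit fibers with the work of incoming cells. Postoperative tamoxifen lowers the transcript, probably through deletion in satellite-derived nuclei, whereas preoperative dosing alone leaves it undiminished.

1. Try ending injections before surgery first, to limit exposure during fusion.
2. Include vehicle and a dose-matched continued course, because total dose could contribute and laboratories report differing outcomes.
3. Genotype unoperated fibers and unfused myogenic cells, including differentiating ones, from days 3–7 to locate deletion.
4. Quantify expression regained through fusion, which could mask a requirement.
5. Order the line only if impaired growth accompanies verified fiber-restricted deletion.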